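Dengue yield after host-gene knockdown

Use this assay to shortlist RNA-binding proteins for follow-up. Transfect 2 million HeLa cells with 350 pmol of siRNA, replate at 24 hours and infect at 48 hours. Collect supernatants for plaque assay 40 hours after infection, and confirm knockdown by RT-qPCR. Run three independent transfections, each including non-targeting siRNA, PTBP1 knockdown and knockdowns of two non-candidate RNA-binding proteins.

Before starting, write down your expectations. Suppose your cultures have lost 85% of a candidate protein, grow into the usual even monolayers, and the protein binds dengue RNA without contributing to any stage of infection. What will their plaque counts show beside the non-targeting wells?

Their plaque counts will match the non-targeting wells, within the normal scatter between transfections. Plaques measure infectious virus released, so removing a protein that binds viral RNA without doing anything for infection leaves the yield unchanged. A knockdown could lower yield simply by making cells sick, but toxicity sufficient to cut the titre severalfold would normally show as slow growth, rounding or patchy monolayers, and these cultures grow as usual. The non-targeting wells share the stress of transfection, and the two non-candidate knockdowns would reveal a general cost of depleting RNA-binding proteins. Expect those to stay near control too, while PTBP1 knockdown should lower the titre. This candidate stays off the shortlist.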